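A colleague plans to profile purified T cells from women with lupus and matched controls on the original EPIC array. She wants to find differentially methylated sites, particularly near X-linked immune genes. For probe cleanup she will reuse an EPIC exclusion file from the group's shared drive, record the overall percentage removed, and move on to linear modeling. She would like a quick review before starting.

The plan needs one more check, because the overall percentage removed does not show how well the X has been screened. EPIC polymorphic-probe lists differ in their coverage of that chromosome. With a sparse one, inherited sequence differences could pass for lupus-associated methylation at the very genes she cares about.

She should separate the file's polymorphic entries from its cross-reactive ones, since a combined total could hide a shortfall. Next she should match the polymorphic IDs to the EPIC manifest, count those on the X, and find out which SNP release they came from. For variants with minor allele frequency above 1%, about 170–250 X probes is the benchmark. The release matters even if the number looks right, as equally long lists need not name the same probes. A handful of Y entries is normal.

If the release is recent and the count is close, she can keep the file. If the release is old, or she finds no more than a few dozen X entries, she should merge in the Zhou 2017 annotation and count again before modeling.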